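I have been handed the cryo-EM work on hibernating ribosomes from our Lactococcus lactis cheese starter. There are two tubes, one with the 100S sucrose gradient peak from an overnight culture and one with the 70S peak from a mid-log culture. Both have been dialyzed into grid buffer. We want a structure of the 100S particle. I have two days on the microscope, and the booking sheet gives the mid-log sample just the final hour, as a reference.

What catches my eye is that Lactococcus has long-form hibernation promoting factor (HPF), which is itself a dimer. A ribosome carrying it runs at 70S with a binding domain to spare, and can probably catch a vacant ribosome after fractionation. My reference tube could be rich in true 100S particles, so giving it an hour might waste good material.

I will screen both tubes before dividing the time. On some micrographs from each, I will count dimers (D) and monomers (M) by hand and calculate 2D/(2D+M), the share of ribosomes paired on the grid. The evidence for this behavior rests on one protocol, so my own counts must decide.

Next I need to see a repeating 30S–30S contact, to exclude chance neighbors. I will classify pairs from both tubes together with source labels, pool them if the sources mix across classes, and refine with a soft mask on one subunit, since dimers flex.

If we want a dimer-free reference, I should request a strain lacking HPF or its C-terminal dimerization domain.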